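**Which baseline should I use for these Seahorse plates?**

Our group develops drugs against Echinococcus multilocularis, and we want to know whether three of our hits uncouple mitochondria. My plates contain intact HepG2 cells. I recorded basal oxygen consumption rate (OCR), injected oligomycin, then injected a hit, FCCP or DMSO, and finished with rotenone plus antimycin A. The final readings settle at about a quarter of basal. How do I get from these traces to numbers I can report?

**Best answer**

Use the standard correction, taking the final plateau as non-mitochondrial oxygen consumption.

That correction fails when rotenone plus antimycin A leave OCR unchanged, as has been reported for intact germinal layer cells of the parasite itself. Subtraction then erases nearly the whole basal signal, even though the mitochondria are active. Your wells hold a human cell line, and the inhibitors bring it to a steady level within the usual 20–30% of basal, so you can go ahead.

1. Subtract the cell-free background, and check that each well levels off after the last injection. Call that level N.
2. Subtract N from the last reading before oligomycin to get basal mitochondrial respiration.
3. Subtract N from the settled reading after oligomycin to get leak respiration.
4. Subtract N from the highest reading after the hit, FCCP or DMSO to get treated mitochondrial respiration.
5. Report the stimulation as treated minus leak respiration, normalized to cell number or protein. Compare each hit with DMSO and FCCP on the same plate.
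6. Check that the inhibitors remove the extra consumption. Because they work in your cells, a rise that survives them suggests oxygen use outside the respiratory chain.
7. Titrate FCCP and each hit separately, and repeat in at least three independent experiments. Give the concentration at each peak, since equally high peaks can conceal different potencies.

To confirm the mechanism, treat fresh cells with each hit, FCCP or DMSO, and stain with a non-quenching concentration of the membrane potential dye TMRE. Increased respiration under oligomycin together with dimmer staining supports uncoupling. That conclusion will apply to HepG2 cells, and activity in the parasite needs its own experiment.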